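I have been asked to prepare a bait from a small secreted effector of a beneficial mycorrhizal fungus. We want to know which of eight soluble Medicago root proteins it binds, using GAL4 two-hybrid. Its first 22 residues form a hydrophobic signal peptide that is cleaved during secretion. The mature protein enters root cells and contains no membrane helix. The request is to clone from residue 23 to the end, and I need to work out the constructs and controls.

I am being asked to delete a hydrophobic stretch, so I should first decide whether it is still present when the protein meets its targets. A C-terminal anchor can be, and removing one can matter a great deal. Lettuce LsNAC069 loses real two-hybrid partners when its anchor region is cut away. I would suspect the same risk in another tail-anchored protein and test it both intact and trimmed.

This stretch is a signal peptide, though, and the fungus removes it before the effector reaches the plant. No helix remains in the mature protein, and the eight preys are soluble too. Starting at residue 23 gives me the form that the root proteins would encounter, so I have no anchor comparison to make.

First, I will amplify from codon 23 through the native stop and place the GAL4 DNA-binding domain at the N-terminus. The eight root proteins will go into the activation-domain vector at full length. I will sequence every insert and junction.

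Next, I will pair the bait with empty prey vector to see whether it switches on the reporters unaided. If it gives slight histidine background, I will find the lowest concentration of 3-aminotriazole that suppresses it. Strong activation would make me swap the orientation.

Then I will transform all eight pairs, along with each prey against empty vector and an unrelated bait. I will also include an unrelated prey for the effector and our usual positive pair. Several colonies from each will go onto histidine and adenine selection, and I will blot for the fusions before interpreting any blank spots.

Finally, pairs that grow on both selections with clean controls will go into plant cells for co-localization and reciprocal co-immunoprecipitation, again with the mature effector.

The requested boundary is right, and I will order the forward primer starting at codon 23.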